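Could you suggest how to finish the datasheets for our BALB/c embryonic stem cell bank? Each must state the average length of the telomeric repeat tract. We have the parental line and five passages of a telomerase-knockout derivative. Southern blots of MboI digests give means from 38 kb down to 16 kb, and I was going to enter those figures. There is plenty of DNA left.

A terminal fragment includes everything beyond the last restriction site, but only its repeats bind the probe. In C57BL/6 DNA cut with HinfI, the extra DNA is roughly 10 kb, so your lowest figure could be mostly subtelomere. That value is not established for BALB/c or MboI, so measure your own.

1. Quantify all six digests fluorometrically and load equal masses on one pulsed-field gel. Run the shorter samples on a constant-field 0.7% gel too, to catch fragments under about 5 kb.

2. Denature, probe and record background-subtracted intensity ODᵢ at each length Lᵢ. Calculate signal I = ΣODᵢ and mean M = I/Σ(ODᵢ/Lᵢ).

3. Fit M = S + kI for each gel. The length at zero signal, S, is your average subtelomeric contribution. Curvature or conflicting intercepts should prompt checks of loading and interstitial repeats.

4. Enter M − S on each datasheet, alongside its uncertainty and the raw mean.

Check the proportions between passages by quantitative FISH. Where M approaches S, obtain the length by nanopore sequencing instead.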